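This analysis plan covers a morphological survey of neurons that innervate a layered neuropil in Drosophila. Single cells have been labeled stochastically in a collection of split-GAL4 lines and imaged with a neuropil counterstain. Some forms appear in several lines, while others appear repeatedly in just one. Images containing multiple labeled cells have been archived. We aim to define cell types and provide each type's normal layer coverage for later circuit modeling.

Partial coverage will be accepted as normal only after independent confirmation. A driver may shorten the cells it labels, and every brain from that line is open to the same error. Neither repetition, bright labeling nor agreement with the line's full expression pattern will count as confirmation.

Measurement. We will calculate coverage as arbor width divided by layer width and map both edges against the counterstain. Variable endpoints unrelated to anatomical boundaries will be flagged. Arbors with consistent endpoints will still undergo the following checks.

Controls within each line. We will measure known cell types in every line that yields a partial arbor, drawing on the archived multicell images as well. Each will be compared with the same type in other lines. Shortening of several types confined to one line will implicate that line.

Independent confirmation. We will seek each target with a second driver, preferably sharing neither hemidriver, under an identical reporter and protocol. An electron microscopy reconstruction from another genotype may substitute. Cells will be matched by soma, tract and other arbors, without reference to the disputed extent.

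Decision. Partial coverage that is reproduced will be accepted. Where the independent source shows a full arbor, we will use the full extent. Unconfirmed coverage will be recorded as line-specific and possibly underestimated. Models will then be run with both partial and full coverage, because missing branches would understate connectivity.

Reporting. Each type will be listed with its numbers of cells and lines. Unusual forms from a single line will be called putative. No type will rest on a shortened arbor alone. Elaborate projections to different targets will carry more weight, and rarity will be treated as a possible result of stochastic labeling.

Limits. Columnar neurons are normally partial, and shapes confirmed across drivers will stand. Support for truncation is limited and qualitative, with its cause, prevalence and typical size unknown, so we will apply no blanket correction.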